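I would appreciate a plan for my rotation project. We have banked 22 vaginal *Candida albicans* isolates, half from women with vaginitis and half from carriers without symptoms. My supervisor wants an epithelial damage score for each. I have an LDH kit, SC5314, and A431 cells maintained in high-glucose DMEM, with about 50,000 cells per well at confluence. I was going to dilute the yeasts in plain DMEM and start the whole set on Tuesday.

Order serum-free, phenol red-free RPMI-1640 before you start. In plain DMEM, most of your isolates are likely to remain yeasts or short germ tubes and release no reproducible LDH from the cells. Both patient groups could then score near zero, while the unusually filamentous SC5314 reassures you that all is well.

Preferably, grow the monolayers in RPMI with 10% serum. On Monday evening, switch them to RPMI without serum. On Tuesday, replace this with 100 µL of the new medium and add 100 µL of yeasts at 5 × 10³/mL, also in the new medium. That delivers 500 yeasts per well. Do not add serum to encourage hyphae, because it contributes LDH and causes clumping.

Incubate for 24 hours at 37°C in 5% CO₂, spin gently, and assay the supernatant. Score each isolate as 100 × (isolate − uninfected)/(SC5314 − uninfected) within its plate.

Make Tuesday a pilot with a few isolates, confirming that hyphae form and uninfected cells stay healthy. Then score the full set in independent runs. Symptoms will not reliably predict the order.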